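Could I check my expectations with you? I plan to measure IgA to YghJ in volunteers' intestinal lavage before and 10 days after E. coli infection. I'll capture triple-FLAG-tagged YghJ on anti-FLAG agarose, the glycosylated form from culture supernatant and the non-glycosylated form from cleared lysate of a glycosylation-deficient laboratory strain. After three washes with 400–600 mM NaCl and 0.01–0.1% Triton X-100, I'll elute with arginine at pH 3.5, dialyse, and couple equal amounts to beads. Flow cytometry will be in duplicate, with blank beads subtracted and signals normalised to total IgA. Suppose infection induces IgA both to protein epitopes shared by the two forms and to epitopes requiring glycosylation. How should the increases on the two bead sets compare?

Each bead set reports the IgA that can bind the epitopes it carries. The non-glycosylated beads display the shared protein epitopes, while the glycosylated beads display those plus the glycosylation-dependent ones. If infection induces both kinds of antibody, the first set should register one component of the response and the second should register both.

Co-purifying bacterial proteins could disturb this comparison. Infection may raise IgA to other E. coli antigens, lysate and supernatant contain different contaminants, and blank beads would correct for neither. To erase the expected difference, however, lysate contaminants would have to capture about as much newly induced IgA as all the glycosylation-dependent epitopes together. Anti-FLAG capture is selective, and three washes with high salt and detergent should remove most loosely associated protein. Traces may remain, but they would occupy little of the bead surface beside YghJ, itself a strong immunogen. They are more likely to add modest background than to change the ranking, and a stained gel would reveal any substantial impurity.

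The two forms might also present their shared epitopes unequally, because one is secreted, the other comes from lysate, and both undergo acid elution. A reversal would require the glycosylated form to lose enough shared binding to outweigh its additional epitopes. Arginine at pH 3.5 followed by dialysis is a fairly gentle treatment applied to both, and linear epitopes would survive partial unfolding, so a loss that large is unlikely.

IgA binding should therefore rise on both bead sets by day 10, with the larger increase on glycosylated YghJ. The difference between the blank-subtracted, total-IgA-normalised increases approximates the glycosylation-dependent response, provided the signals are below saturation. Fold increases should rank the same way if baseline binding is similar, and the size of the gap will vary with each volunteer's share of glycosylation-dependent IgA.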